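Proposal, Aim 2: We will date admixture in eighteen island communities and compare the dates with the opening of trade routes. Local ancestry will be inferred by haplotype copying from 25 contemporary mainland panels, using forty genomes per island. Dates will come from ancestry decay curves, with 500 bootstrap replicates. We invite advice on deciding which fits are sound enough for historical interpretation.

Review: The founding peoples enter this analysis only through proxies. Proxies that are equally akin to two originals distinguish them poorly, and resampling cannot expose the problem, because every replicate inherits the same proxies.

For some islands, the mainland panels may be in that position. Fits with very little panel contrast can give dates much younger than other methods do, despite narrow intervals. That direction rests on limited evidence, but you could credit traders with mixing that preceded them.

Do not screen on Fst between the inferred sources. It can bear almost no relation to expected accuracy, probably because it ignores the donors. Rank the fits by Rst, a modestly better indicator that also helps flag false confidence. Reconstruct both sources from their most probable segments and estimate each panel's Fst to each. Divide the squared difference of those two values by their mean, and average across the 25 panels. No threshold is established, so take the lowest-ranked islands, see whether one panel is closest to both sources, and date them by an independent method before linking them to any trade route.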